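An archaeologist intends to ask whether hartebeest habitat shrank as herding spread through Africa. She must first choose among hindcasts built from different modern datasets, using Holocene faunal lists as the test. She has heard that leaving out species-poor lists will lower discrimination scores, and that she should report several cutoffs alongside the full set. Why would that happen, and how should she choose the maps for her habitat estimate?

Question 1. What changes when poor lists are removed, and why?

In these hindcasts, specificity, the true skill statistic and AUC decline, while sensitivity and precision tend to climb. The likely reason is that rich sites cluster in predicted-suitable areas whether or not they contain hartebeest. Filtering would then mainly strip out correct absences and missed presences. Rich assemblages may also blend more time or habitats than one grid cell and slice represent.

Question 2. Why not simply use whichever model and cutoff give the highest precision?

Filtering changes the test while the maps stay the same, and higher hartebeest prevalence alone can raise precision. Models must be compared at the same cutoff, where differences among training datasets persist despite the shifting scores.

Question 3. What should she do before calculating habitat area?

She should fix thresholds on modern data, score all sites, and rescore the unchanged predictions at rising minimums, ending around five to ten species. She should report the whole series with prevalence, then measure habitat change from the hindcast that keeps its lead.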